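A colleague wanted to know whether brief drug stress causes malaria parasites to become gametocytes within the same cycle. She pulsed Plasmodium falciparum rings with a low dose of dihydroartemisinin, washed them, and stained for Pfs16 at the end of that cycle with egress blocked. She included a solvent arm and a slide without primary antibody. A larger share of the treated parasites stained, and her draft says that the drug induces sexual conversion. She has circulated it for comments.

Pfs16 positivity can increase after rings meet dihydroartemisinin even when there is no detectable increase in developing gametocytes. The drug may activate some gametocyte genes without further differentiation, and neither of her controls excludes that. The cause and usual size of this effect are unknown, and the evidence is sparse, but it can make a null result look like induction.

For now, her draft should say "increased Pfs16 positivity without demonstrated conversion".

To test the stronger claim, she should repeat the pulse at a dose that most parasites survive, staining one portion and keeping another in N-acetylglucosamine to prevent multiplication. With treatment as day 0, she needs total parasitaemia from each arm on day 1, before rupture, and Giemsa counts of unmistakable D-shaped or elongated gametocytes per red cell on day 4. Dividing the second value by the first and multiplying by 100 gives percentage conversion. She should present gametocytaemia alongside it and check later smears for delay. Her conclusion stands only if morphology or an independent reporter also shows an increase.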